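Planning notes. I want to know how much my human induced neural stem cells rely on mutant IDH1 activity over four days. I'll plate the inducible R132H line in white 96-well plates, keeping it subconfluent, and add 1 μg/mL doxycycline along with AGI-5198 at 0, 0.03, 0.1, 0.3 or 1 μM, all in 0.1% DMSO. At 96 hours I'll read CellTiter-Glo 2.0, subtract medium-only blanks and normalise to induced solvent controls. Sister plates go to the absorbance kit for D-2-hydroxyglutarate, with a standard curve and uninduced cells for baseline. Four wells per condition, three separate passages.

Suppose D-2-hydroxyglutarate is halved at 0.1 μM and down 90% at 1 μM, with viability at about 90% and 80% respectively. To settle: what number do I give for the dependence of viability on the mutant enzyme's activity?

I'll trace the metabolite first. Inhibitor and doxycycline arrive together, so there is no large pre-existing D-2-hydroxyglutarate pool to clear. Some product escapes into the medium, but with matched sampling and baseline subtraction, its level should reasonably track production. Fewer cells also make less product, yet correcting for that only shifts inhibition from 50% and 90% to roughly 44% and 88%.

Next I follow the luminescence. It reports ATP per well, and subconfluent cultures should give a proportional signal. Could AGI-5198 lower it through another target? That would require appreciable toxicity at just 0.1 to 1 μM, where this compound is selective and barely touches wild-type IDH1. The loss also tracks metabolite suppression, only doubling over a tenfold dose increase. I think an off-target explanation is unlikely, and dosing uninduced cells would readily confirm that.

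The ratios are 10/50, or 0.20, and 20/90, or 0.22. I would report a dependence of about 0.2, meaning roughly 2% less ATP-based viability for each 10% reduction in mutant enzyme activity over 96 hours. That is modest reliance, with about 20% lost at 90% inhibition.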